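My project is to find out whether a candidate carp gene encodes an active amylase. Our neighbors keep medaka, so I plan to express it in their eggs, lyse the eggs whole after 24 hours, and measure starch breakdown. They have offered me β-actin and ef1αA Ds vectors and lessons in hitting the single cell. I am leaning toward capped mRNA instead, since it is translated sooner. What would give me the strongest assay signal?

Earlier translation won't help: mRNA and both plasmids deliver comparable activity from the cytoplasm. Only ef1αA improves markedly with yolk injection, by about 3.5-fold, and whole-egg lysis recovers that protein even though it lies outside the embryo.

Clone into the ef1αA Ds vector, combine it at 10 ng/µL with 100 ng/µL Ac transposase mRNA, and send 2–4 nL into the yolk of one-cell eggs. Add a quarter more eggs to cover losses. The gain is untested for your amylase, so include a cytoplasmic group and uninjected eggs in your first assay.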